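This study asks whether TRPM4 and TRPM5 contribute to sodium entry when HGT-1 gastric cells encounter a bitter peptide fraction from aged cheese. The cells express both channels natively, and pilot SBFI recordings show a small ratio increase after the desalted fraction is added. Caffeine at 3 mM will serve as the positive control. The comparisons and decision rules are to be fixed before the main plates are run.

The primary comparison will be channel knockdown against non-targeting control. Simply adding blockers could give the wrong answer in this line. TPPO at 500 μM elevates the SBFI signal approximately as much as our positive control, and the mixture approximately doubles it, whereas depleting TRPM5 removes most of caffeine's effect. Nicotine decreases resting sodium, and 9-phenanthrol has spectral overlap with SBFI and washes out incompletely.

1. Cells will be assigned to TRPM4 siRNA, TRPM5 siRNA, non-targeting siRNA or mock transfection. We will aim for transcript reductions of at least 40%, verified by qPCR.
2. Each group will receive vehicle, peptides or caffeine. Because changes of only a few percent are expected, each condition will occupy six wells in a minimum of four independent experiments.
3. Fluorescence will be collected at five-minute intervals with 340/380 nm excitation and 500 nm emission. The endpoint will be the ratio, R, at 30 minutes.
4. Within each experiment, response will equal R(agonist)/R(vehicle) − 1, using the group's own vehicle wells. Fractional inhibition will equal 1 − response(knockdown)/response(non-targeting). A reduction reproduced across experiments will support involvement.
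5. The rise must disappear in sodium-free buffer and be absent with histamine. Fluorescence percentages will not be reported as concentration changes, and elemental mass spectrometry will provide confirmation where available.
6. Pharmacology will be secondary. TPPO's stimulatory effect is established only at one high dose, so we will titrate it alone. At a dose that preserves baseline, four arms will compare combination minus TPPO with peptides minus vehicle. If no dose qualifies, conclusions will rest on knockdown, since subtraction may fail to expose inhibition. An effect persisting after knockdown will suggest another target.
7. Proton secretion will be assayed independently, as it may decline much less than sodium entry.

An unchanged or larger signal with TPPO will not be grounds for excluding TRPM5.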